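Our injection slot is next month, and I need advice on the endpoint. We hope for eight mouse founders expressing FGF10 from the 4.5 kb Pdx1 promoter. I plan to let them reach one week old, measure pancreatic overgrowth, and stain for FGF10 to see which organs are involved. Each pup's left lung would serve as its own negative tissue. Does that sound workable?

Move the endpoint to E18.5 and make lung an experimental tissue. Your construct is expressed there, and roughly four of eight founders can be expected to have large, malformed lungs. Deaths occur around birth, so week-old survivors would give you a biased picture.

Take the complete lungs from all eight, together with pancreas, stomach and duodenum. The left lung alone will not do, because the abnormality can be limited to any one lobe. Photograph the lobes, note enlargement or unusually wide spacing of terminal branches, and handle each as a separate specimen.

Your antibody stain will show where FGF10 is, but a secreted protein can travel from its source. Establish where it is made with transgene-specific RT-PCR and in situ hybridization. Sample several planes through each block, or you may pass over the scattered cells and little clusters that express most strongly.

Even an unstained, normally shaped founder lobe may have encountered the protein earlier. Genotype the whole litter and use the nontransgenic embryos for all your negative tissue.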